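How long must one wait before calling a result negative?

For the channel polycystin-2, expressed from injected mRNA in frog oocytes, the usual few days are too few. Current becomes measurable only after about a week, perhaps because delivery to the cell surface is slow, so a working channel can be dismissed as inactive.

For some bacteria that degrade antibiotics, overnight is too short. The clear zone around a meropenem disk may be spotless at 20 hours and dotted with colonies at 40, because survivors are slow to become visible. In both cases, a convention built on prompt responders turns "not yet" into "never".

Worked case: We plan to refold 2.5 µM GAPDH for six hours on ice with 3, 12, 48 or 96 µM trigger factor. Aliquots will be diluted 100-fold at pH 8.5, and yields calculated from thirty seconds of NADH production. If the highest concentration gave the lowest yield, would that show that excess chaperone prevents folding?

The thirty seconds are another such convention, adequate for native enzyme and blind to anything that develops afterwards. The counterparts of the late currents and colonies are tetramers that form in the cuvette, where rebinding by chaperone competes with assembly. More chaperone means a longer lag, so the proposed result could arise even if folding were equally successful in every tube.

Bound subunits can already be nearly folded, and counting them means recording well beyond a lag that may exceed ten minutes. Begin with 30–60 minutes for the 96 µM sample, making sure that substrate lasts. Activation should be much quicker than the hour or more needed for refolding from denaturant. Some decline may remain at large chaperone excess, but assess it only after recalculating every yield from that trace's steepest linear segment, blank-corrected and relative to equal native enzyme.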